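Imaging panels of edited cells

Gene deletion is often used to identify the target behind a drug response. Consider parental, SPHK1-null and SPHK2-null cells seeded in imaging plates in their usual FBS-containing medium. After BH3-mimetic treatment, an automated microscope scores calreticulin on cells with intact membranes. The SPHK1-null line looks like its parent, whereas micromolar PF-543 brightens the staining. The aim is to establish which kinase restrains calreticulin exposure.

Deleting a kinase does not remove its product from the medium. Serum contains sphingosine-1-phosphate (S1P), which may sustain signaling whether SphK1 has been deleted or inhibited. A silent knockout and a micromolar drug requirement can thus share one cause, and their agreement does not prove a role for SphK2.

Build the panel around delipidated serum. Let cells attach for 24 hours in complete medium, rinse, and apply every treatment in 5% delipidated FBS. Prepare a companion plate with ordinary FBS, preferably from the same lot. Include a PF-543 series in parental cells, centered on 100 nM, and choose a mimetic dose that leaves room for an increase on each plate. Image after 20–24 hours. Within each medium, divide the stimulated knockout or inhibitor signal by the stimulated parental control.

Increases with both SPHK1 deletion and 100 nM PF-543 indicate that losing SphK1 activity suffices under these conditions. Turn to SphK2 or other targets if only high doses work despite delipidation and confirmed SphK1 blockade.

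S1P masking is plausible but not established, and delipidation removes other lipids as well. Test it by replenishing albumin-bound S1P to the concentration in ordinary medium, which should suppress the increases.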